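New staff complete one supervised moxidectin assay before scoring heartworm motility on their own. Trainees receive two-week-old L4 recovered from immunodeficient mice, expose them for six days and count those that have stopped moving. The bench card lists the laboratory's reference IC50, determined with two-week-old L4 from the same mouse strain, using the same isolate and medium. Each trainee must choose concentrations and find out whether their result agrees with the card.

1. Check how the reference larvae were reared. An IC50 from cultured larvae, which are motile but stunted, can lie far below that of host-reared worms and calls for a series reaching two to three logs higher. Here both the card and the training batch rely on mouse-reared larvae, so no extension is needed.
2. Centre the doses on the card's IC50 in the usual way. It is the best available prediction for these worms, and points on both sides of it locate the midpoint efficiently.
3. Inspect the top doses in complete medium, because moxidectin is poorly soluble. Omit any that precipitate, and record concentrations as nominal.
4. Match the vehicle control to the highest solvent level, so that solvent effects are not credited to the drug.
5. Fit the day-six percentage immotile at concentration C as bottom + (top − bottom) × C/(IC50 + C), and confirm that responses straddle 50%.
6. Compare the result directly with the card. The larvae are equivalent, so the normal allowance for variation between runs applies.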